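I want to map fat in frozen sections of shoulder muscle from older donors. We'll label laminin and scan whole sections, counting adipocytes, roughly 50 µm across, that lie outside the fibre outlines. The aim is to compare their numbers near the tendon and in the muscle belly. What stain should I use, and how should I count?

Best answer: Comparing places calls for a stain that works equally well in each. Within muscle fibres, Oil Red O can fail that test and make triglyceride seem too peripheral, perhaps by hiding tiny droplets in background and colouring membranes beside them.

That problem requires a faint signal being divided between a fibre's edge and its centre. You are counting whole cells filled with fat, outside the fibres, so it doesn't arise.

Use ordinary Oil Red O. Fix the cryosections, stain with freshly filtered dye, and mount in an aqueous medium, avoiding solvents that clear fat. Define both regions before counting, and report adipocytes per square millimetre for each donor.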